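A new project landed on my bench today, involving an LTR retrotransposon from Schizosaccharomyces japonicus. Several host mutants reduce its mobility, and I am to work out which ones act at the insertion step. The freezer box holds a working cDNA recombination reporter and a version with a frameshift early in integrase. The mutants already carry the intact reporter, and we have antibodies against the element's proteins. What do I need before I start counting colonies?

I need a control that loses catalysis but keeps the protein, since my mutants still encode integrase. In Tf1, inactive integrase promotes recombination enough that a frameshift baseline is about a third too low. If that holds here, the freezer control would let earlier defects pass as insertion defects.

I can't borrow the Tf1 baseline, which rests on a few alleles of one element. Ty1 and Ty3 even need integrase to make cDNA. So I'll make several active-site substitutions, verify stable protein and no integration, and blot for cDNA from both these and the frameshift.

If the substitutions make cDNA normally, I'll count recombinants per viable cell in parallel liquid cultures of wild type, both kinds of control and the host mutants. The substitutions' mean, relative to wild type, becomes B, and each mutant's relative value R gives R/B as a rough guide. My cutoff for R will sit just under B, allowing for scatter.

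Any strain with Gag or integrase down at least twofold gets set aside. Those clearing both tests are worth pursuing as late-step candidates.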